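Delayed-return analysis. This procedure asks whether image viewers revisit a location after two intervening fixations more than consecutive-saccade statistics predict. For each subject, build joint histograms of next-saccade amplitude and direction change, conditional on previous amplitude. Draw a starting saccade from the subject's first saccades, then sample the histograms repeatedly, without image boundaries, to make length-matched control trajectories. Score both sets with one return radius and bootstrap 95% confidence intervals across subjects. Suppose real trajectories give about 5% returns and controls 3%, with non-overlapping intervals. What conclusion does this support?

Viewers make delayed returns more often than consecutive-saccade statistics predict, by about two percentage points, or roughly 1.7 times the baseline.

A simulator that lost the relationships between successive saccades could produce a false excess. Here, however, amplitude and direction change are sampled jointly, conditional on previous amplitude, from each subject's own data, so those relationships are preserved. Trajectory length and return radius also match, and the separated intervals make sampling noise an unlikely explanation.

The excess therefore reflects structure beyond consecutive saccades. The analysis does not identify its source, which could include image boundaries, salient objects or memory for earlier fixations, since the controls contain none of these.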